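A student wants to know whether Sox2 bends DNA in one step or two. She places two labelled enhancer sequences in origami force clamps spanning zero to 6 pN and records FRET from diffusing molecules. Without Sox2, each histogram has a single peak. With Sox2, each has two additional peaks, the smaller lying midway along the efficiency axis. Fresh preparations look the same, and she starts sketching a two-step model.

**Do her data establish a partly bent state?**

No. Protein combined with origami can create reproducible background that protein-free samples never show.

**What should she measure next?**

She should add Sox2 to the same labelled sequences without origami, keeping conditions and burst selection unchanged.

**How does that decide the fit?**

If the middle peak vanishes there but persists across all clamps with Sox2, she fixes its area as a nuisance Gaussian and calculates A_bent/(A_bent + A_unbent). If it remains, or follows force, she leaves it free and investigates further.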